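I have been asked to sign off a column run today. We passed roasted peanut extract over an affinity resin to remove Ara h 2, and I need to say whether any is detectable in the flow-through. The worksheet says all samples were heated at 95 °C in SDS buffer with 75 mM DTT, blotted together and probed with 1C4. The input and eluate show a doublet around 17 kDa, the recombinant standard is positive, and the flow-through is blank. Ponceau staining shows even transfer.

Dismissing this blank as an antibody artifact would throw away a sound result. I know 1C4 can overlook roasted-peanut Ara h 2 while still recognizing a recombinant standard, but that happens in unreduced samples. Every tube here contained DTT, and the input doublet shows that the natural protein is recognized under these conditions. Transfer was fine too, so I have no reason to repeat this with another buffer. I will read the lane normally and report that Ara h 2 in the flow-through is below this blot's detection limit.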